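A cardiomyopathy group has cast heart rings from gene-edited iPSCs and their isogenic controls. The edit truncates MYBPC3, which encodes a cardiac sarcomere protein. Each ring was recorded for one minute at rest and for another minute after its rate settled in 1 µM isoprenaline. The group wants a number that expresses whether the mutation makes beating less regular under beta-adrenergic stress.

Start from what sets each interval: the input reaching the muscle and the muscle's response to it. A bath agonist fixes the input, so a difference between genotypes reflects the response.

That design misses something when the mutation also changes the input. KCNH2 variants, for example, can make sympathetic neurons hyperactive, and testing them calls for innervated tissue and neuronal stimulation. MYBPC3 acts in the cardiac contractile apparatus, so there is no corresponding neuronal channel defect to reproduce. Isoprenaline supplies the stress this group is asking about.

Given beat times t, define each interval as I(k) = t(k+1) − t(k). For n intervals with mean m, the spread is SD = √[Σ(I(k) − m)²/(n − 1)]. Rings differ at rest, so calculate D = SD(drug) − SD(rest) for each one. The required number is mean D in mutants minus mean D in controls, with a confidence interval that treats rings as the replicates.

Report rate alongside it, because shorter intervals can narrow the spread, and check the traces for premature beats.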